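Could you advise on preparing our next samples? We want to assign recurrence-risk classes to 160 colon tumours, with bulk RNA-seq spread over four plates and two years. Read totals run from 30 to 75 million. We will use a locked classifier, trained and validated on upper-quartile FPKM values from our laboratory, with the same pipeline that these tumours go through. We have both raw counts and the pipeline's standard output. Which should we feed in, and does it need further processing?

Supply the pipeline's upper-quartile FPKM values unchanged. Scaling does cause trouble when you interpret gene-gene correlations in tumours pooled across periods of very different depth. Many genes aren't proportional to library size, false correlations appear and real ones vanish, so that work calls for RUV-III with pseudo-replicates.

Your classifier, however, is locked and was validated on this very input from your own laboratory and pipeline. Cohort-wide correction would change the values on which its validation rests. Run your usual sample quality checks, apply the classifier and report the risk classes.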